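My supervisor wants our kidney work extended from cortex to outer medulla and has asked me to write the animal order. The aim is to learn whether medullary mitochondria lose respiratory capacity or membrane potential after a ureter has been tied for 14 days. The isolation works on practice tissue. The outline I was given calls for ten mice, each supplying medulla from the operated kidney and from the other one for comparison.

Ten ligated mice would only tell me how the sides differ. The open kidney filters for two and shares the circulation of an injured animal, and by day 14 its cortical mitochondria can be markedly impaired. That evidence is thin and does not cover medulla, but if medulla follows suit, subtraction will erase the common loss. I could call the tissue resistant when both sides were damaged.

The order therefore needs a sham-operated group with the same surgery and harvest dates. I will prepare sham, contralateral and obstructed medulla together and assay equal protein. Obstructed minus sham will be my main estimate. Contralateral minus sham will show whether the other side changed, and I will also report the within-mouse difference, all with confidence intervals.

I will call the open side normal only where its interval against sham excludes a change large enough to matter. That goes separately for membrane potential, pyruvate plus malate, and succinate plus rotenone, since the first two can look fine while succinate respiration is down.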